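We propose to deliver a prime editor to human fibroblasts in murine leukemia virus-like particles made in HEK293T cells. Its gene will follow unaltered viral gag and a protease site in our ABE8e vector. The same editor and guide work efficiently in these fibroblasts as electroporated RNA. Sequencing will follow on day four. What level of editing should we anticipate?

Most reviewers would question the guide design, but its performance as electroporated RNA answers that. What changes here is that a protein validated alone becomes the back half of a longer one. Its abundance then depends on the coding sequence in front, too. If Gag holds production down, editing will fall short of your RNA benchmark, and prime editing may be wrongly judged unsuited to particles.

For the cytosine editor AncBE4max, native Gag sequence does limit supply, despite a backbone that serves ABE8e, and human codon optimization about doubles the cargo. For prime editors this is only a suspicion, so I would give no figure yet.

Propose a pilot with native and human-optimized Gag in the fusion, identical in protein sequence and made with the same helper. Measure Cas9 and p30 capsid by ELISA, then compare editing at matched doses. If Gag is restricting delivery, the recoded version should raise both the Cas9-to-p30 ratio and editing, and your forecast should come from that version.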